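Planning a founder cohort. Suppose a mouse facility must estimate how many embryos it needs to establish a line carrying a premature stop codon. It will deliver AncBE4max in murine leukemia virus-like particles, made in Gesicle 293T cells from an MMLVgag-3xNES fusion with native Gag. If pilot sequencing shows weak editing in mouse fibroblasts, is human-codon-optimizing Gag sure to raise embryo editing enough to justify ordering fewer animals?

An order based on an assumed rescue could leave the facility without a founder. No, recoding is not sure to work, because editing in mouse embryos can remain low even with recoded particles.

It is still worth doing. Native Gag limits the supply of this editor, so the pilot can make a usable enzyme and guide look poor. Recoding roughly doubles the editor content of preparations and raises editing in cultured human and mouse cells, severalfold at best. Neither gain can be used as a multiplier for founder yield.

Human-codon-optimize Gag in the fusion, leave the Gag-Pol helper unchanged, and keep the native fusion as a control. Make independent preparations of both, measure editor and p30 capsid protein, and compare editing in fibroblasts at nonsaturating doses across several sites. Then test the recoded particles in a small batch of embryos.

Estimate the embryos needed as the founders wanted, divided by the product of the usefully edited fraction and the expected fraction surviving to weaning. Place the full order only once that edited fraction has been measured in embryos.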